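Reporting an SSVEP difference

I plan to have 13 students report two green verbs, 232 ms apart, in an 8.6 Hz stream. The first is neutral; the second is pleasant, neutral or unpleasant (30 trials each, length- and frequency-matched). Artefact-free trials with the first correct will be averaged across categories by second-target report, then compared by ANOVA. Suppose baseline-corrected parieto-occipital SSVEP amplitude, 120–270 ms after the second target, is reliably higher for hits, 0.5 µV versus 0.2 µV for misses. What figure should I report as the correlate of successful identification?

Pooling the categories deserves a quick calculation, because emotional verbs may be both reported more often and followed by larger responses. Suppose, roughly, that 65% of emotional and 50% of neutral targets are identified. Emotional words would then make up about 72% of hits and 58% of misses. With that 14-point imbalance, emotion alone would have to add about 2 µV to produce your 0.3 µV difference. A more plausible effect of 0.3 µV would contribute about 0.04 µV, so it is unlikely to explain the result.

Unequal trial counts could also matter, since noise inflates amplitude estimates. Of 90 trials, you might retain 65, split into 40 hits and 25 misses. Residual noise would be about a quarter higher for misses, but it is present in the baseline too, so subtraction should remove much of the bias. A spurious 0.3 µV advantage is unlikely unless the split is very lopsided.

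Timing limits the description more than the number. One cycle lasts 116 ms, so your 150 ms window holds only 1.3 cycles, and extracting the 8.6 Hz amplitude typically smears activity over a few hundred milliseconds. The window also falls about 350–500 ms after the first target, whose processing may contribute. Both averages contain a correctly reported neutral first target at the same lag, however, so any remaining difference is still associated with second-target success.

I would report the hit-minus-miss difference of 0.3 µV, with its within-participant 95% confidence interval, the ANOVA result and the two means of 0.5 and 0.2 µV. Describe it as greater baseline-corrected parieto-occipital SSVEP amplitude for identified targets in the 120–270 ms window, pooled across categories, without claiming a precise onset or a causal role. Avoid calling it a 2.5-fold increase, because that ratio depends on the subtracted baseline.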